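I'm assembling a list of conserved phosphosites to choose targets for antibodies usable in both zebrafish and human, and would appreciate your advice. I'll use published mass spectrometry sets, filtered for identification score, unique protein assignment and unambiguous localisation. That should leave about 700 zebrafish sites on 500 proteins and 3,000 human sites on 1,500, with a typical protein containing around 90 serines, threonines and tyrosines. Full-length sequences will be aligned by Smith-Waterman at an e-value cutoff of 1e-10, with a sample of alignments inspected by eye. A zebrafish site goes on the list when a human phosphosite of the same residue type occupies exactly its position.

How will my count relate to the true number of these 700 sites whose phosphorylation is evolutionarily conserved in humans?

Chance matches could inflate the count, but your human proteins average two sites among 90 candidate residues, or about 2%. Even if every zebrafish site aligned to a matching residue in one of them, that gives roughly 15 coincidences. Clustering in disordered regions raises that figure, while missing homologues and substituted residues lower it.

The losses are much larger. Humans have at least tens of thousands of phosphosites, so a set of 3,000 will miss most true counterparts, even allowing for both datasets favouring abundant proteins. Exact matching also drops sites that have shifted slightly or swapped serine for threonine.

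Your count will therefore substantially underestimate conservation. The matches are good antibody candidates, and many unmatched sites will be conserved too.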